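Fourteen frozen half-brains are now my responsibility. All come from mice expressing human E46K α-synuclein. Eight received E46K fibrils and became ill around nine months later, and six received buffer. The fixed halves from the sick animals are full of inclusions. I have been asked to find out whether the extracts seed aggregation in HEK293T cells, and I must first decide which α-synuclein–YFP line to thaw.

The natural pick is the matching E46K line, yet it can sit at background with brains like these. Possibly such slow aggregates cannot keep up with daily cell division, although that remains unproven. I'll use full-length E46K,A53T–YFP instead, keeping E46K to accept the fold and adding A53T to hasten aggregation. After four days I'll divide total aggregate fluorescence by cell count and compare with buffer-injected brains in the same line. Evidence for this choice is limited, so I'll confirm that it separates my inclusion-rich brains from the controls.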